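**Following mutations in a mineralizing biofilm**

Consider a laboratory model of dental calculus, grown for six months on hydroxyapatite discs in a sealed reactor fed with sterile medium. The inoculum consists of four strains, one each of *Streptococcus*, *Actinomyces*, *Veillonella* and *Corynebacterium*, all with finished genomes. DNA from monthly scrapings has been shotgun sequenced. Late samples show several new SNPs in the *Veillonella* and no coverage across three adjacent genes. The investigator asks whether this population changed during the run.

Reference mapping misleads when a sample contains a species missing from the database, because its reads settle on the nearest available relative. Natural calculus is a clear case. There, *Candidatus* Tannerella abscondita can masquerade as an early *T. forsythia* without prtH and forsylisin, and species must be established by assembly and average nucleotide identity before variants are interpreted.

The reactor, however, was founded with four sequenced strains from different genera. Every member has its exact ancestor available as a reference, and the standard analysis applies.

Combine the four genomes into one index and align each month's reads to it. Discard ambiguous alignments, such as those in repeated ribosomal operons. At each variant site, calculate allele frequency as the reads supporting the variant divided by all reads covering the site. Exclude differences already fixed at the start. Verify the three-gene gap by checking for normal flanking depth and reads that join its two edges. Changes that pass these checks may be reported as evolution within the *Veillonella* population.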